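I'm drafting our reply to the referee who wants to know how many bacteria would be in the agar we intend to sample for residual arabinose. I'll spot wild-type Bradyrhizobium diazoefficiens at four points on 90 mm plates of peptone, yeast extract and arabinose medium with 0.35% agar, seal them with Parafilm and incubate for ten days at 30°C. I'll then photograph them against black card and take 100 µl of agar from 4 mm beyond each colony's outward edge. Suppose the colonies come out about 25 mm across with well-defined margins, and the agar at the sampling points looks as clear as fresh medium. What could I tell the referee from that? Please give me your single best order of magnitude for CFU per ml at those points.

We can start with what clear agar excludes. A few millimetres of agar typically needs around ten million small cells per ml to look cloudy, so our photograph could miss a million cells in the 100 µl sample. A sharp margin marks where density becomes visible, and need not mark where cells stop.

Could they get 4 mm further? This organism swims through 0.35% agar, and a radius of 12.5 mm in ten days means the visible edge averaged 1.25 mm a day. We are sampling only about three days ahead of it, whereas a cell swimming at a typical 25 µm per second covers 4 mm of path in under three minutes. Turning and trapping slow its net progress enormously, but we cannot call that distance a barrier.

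What matters next is whether cells that arrive early must soon become visible. If they kept doubling freely, only a sparse population could be there three days ahead of the edge. If they swim out and then grow slowly, a large one could sit there unseen. Nothing we have been given distinguishes these cases, and our turbidity figure has not been calibrated in this agar either, so a calculated decline from the edge would mostly return our own assumptions.

Here we have to rely on what the limited experimental evidence shows, because it could not be predicted from the photograph. Swimming B. diazoefficiens populates the clear zone densely, at around ten million viable cells per ml at this distance. Cells running ahead without reaching full density are a suspected explanation, but not an established one.

My answer is 10⁷ CFU per ml, as an order of magnitude for this species and medium. We should tell the referee that each 100 µl sample probably contains about a million bacteria, so we cannot describe it as cell-free when reporting arabinose. We will confirm that by vortexing matching samples in diluent, plating tenfold dilutions down to 10⁻⁶ and counting after about five days.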